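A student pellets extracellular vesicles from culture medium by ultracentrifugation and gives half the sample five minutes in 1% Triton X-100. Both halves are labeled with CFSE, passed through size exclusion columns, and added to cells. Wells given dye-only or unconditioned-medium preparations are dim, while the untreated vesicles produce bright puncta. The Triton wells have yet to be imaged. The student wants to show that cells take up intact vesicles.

Verify that Triton destroyed the particles and the column removed the labeled remains before counting those wells as blanks.

**1. What might the Triton wells show?**

They may be almost as bright as the untreated wells. CFSE labels protein amines and the column selects by size, so surviving vesicles and protein aggregates can both give puncta. The dim controls cannot exclude aggregates from the donor cells. Evidence for this outcome is limited, so test the preparation itself.

**2. How should the student check?**

Compare both eluates by particle counting, fluorescence, and electron microscopy. Remaining bilayers call for trying more detergent per particle and a longer treatment. Fluorescent particles without bilayers suggest aggregates and justify a density gradient. Neither remedy is guaranteed.

**3. What can be concluded?**

Dose equal eluate volumes from equal starting material and calculate the residual as 100 × (treated − dye-only) / (untreated − dye-only). A low value supports a detergent-sensitive source. A high value neither establishes nor disproves vesicle uptake, so the student should report cell-associated CFSE-labeled material.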